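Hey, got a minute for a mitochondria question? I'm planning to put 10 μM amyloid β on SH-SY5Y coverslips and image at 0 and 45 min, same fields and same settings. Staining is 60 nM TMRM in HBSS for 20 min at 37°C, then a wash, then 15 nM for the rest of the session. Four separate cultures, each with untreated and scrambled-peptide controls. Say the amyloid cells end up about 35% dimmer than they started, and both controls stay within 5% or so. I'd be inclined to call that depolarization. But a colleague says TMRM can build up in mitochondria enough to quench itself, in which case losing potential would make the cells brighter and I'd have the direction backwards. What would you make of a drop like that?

Reading TMRM brightness as mitochondrial potential comes from work on isolated mitochondria and cultured cells. It relies on dye that stays too dilute to quench, has equilibrated, and crosses a plasma membrane of fairly steady potential.

Self-quenching is real, but usually needs bath concentrations of roughly 50 to 100 nM or more. The 60 nM load is borderline, whereas the 15 nM imaging concentration is in the usual non-quenching range, and SH-SY5Y cells have no unusual capacity to concentrate the dye. Even under quenching, brightening on depolarization is transient, because released dye leaves the cell. Reversing this interpretation would require hyperpolarization to quench away a third of the signal, which is implausible at 15 nM.

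Stepping down from 60 to 15 nM could itself cause dimming as dye redistributes. That would also affect the controls, however, and their drift of about 5% is far short of 35%.

The plasma membrane matters more, since amyloid can depolarize it and reduce dye entry. A 35% fall corresponds to roughly 11 mV across both membranes combined, so a contribution is possible. Mitochondrial signal divided by nuclear signal in the same images helps separate them, because that ratio falls when the mitochondria themselves depolarize.

The drop is best read as partial mitochondrial depolarization, and the direction is right. It should be reported as a 35% fall in TMRM fluorescence, which is not a 35% loss of potential. Adding FCCP at the end should give dimming without an initial surge, confirming non-quenching conditions.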